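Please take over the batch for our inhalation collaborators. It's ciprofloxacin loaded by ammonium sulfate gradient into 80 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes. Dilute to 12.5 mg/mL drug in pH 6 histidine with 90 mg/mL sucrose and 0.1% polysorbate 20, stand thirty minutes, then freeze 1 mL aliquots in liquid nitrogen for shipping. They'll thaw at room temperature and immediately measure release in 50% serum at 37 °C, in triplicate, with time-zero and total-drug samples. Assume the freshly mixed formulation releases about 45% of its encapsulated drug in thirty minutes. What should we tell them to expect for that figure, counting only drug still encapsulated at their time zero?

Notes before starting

The easy reply is 45%, on the grounds that sucrose protects the vesicles and they thaw as they went in. That figure belongs to material that has never been frozen, though, so I need to consider both the membrane and its contents.

Gross rupture seems unlikely to dominate. There is plenty of external sucrose, and saturated lipid with cholesterol makes a sturdy bilayer. Some drug will probably escape during freezing and thawing, especially with surfactant present, but their time-zero sample removes that from the figure requested. Polysorbate could also make the surviving vesicles leakier. It was already in the fresh mixture, however, and although freezing concentrates it temporarily, thawing restores the original ratio and dilution.

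The interior worries me more. Gradient loading packs ciprofloxacin in at a concentration far above the overall 12.5 mg/mL, and in such tiny compartments it can remain supersaturated for lack of a nucleus. The sucrose is added outside and does not readily cross. Freezing draws water out of the vesicles, and any internal ice concentrates the drug further and offers a surface for nucleation. These are good conditions for forming a drug nanocrystal inside an otherwise intact liposome. Release would then require dissolution, and the dissolved concentration driving permeation would be capped near solubility, so the fraction leaving in thirty minutes would fall.

Would crystals disappear on thawing? If the interior was supersaturated to begin with, they have no reason to, and an immediate assay leaves little time anyway. Growing crystals might puncture some vesicles, but those should mostly empty before time zero.

I will tell them to expect slower release than fresh, with roughly 30% of the still-encapsulated drug as a planning figure. I am fairly confident of the direction, while the size is a judgement and could easily be ten points out. I will keep an unfrozen portion refrigerated and send it for a side-by-side run, so that a low result is not mistaken for a failed assay.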